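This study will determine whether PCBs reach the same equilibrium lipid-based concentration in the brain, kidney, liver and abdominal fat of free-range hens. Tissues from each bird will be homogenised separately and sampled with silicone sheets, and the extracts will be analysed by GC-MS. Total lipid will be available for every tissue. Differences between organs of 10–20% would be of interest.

Every sheet will be corrected for absorbed lipid using its own weight gain. Lipid carries PCBs into the extract, and a gain of 1% inflates the result by nearly a quarter. Since uptake can differ twofold or more between organs, a common factor could leave false contrasts as large as those we seek. Scaling by total lipid is also unsuitable: in marine mammals, brain tends to give about 0.3% and the leaner kidney about 0.6%. That evidence is sparse and may not apply to hens, so uptake will be measured afresh.

1. We will solvent-clean and dry replicate sheets of two thicknesses between 125 and 350 µm, and record each initial mass, m, on a microbalance. A 100 mg sheet may gain just 0.3 mg.
2. Each jar will hold enough tissue for the sheets to remove less than 5% of its PCBs.
3. Exposure will take place at 4 °C. Sheets in lean tissues will be repositioned eight to ten times a day for seven to nine days. For oily fat, we will start with two to three days unmixed.
4. Sheets will be wiped, briefly rinsed with water, dried and reweighed before extraction, giving f = (final mass − m)/m.
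5. Polymer concentration will be C = A/[m(1 + Kf)], with A the blank-corrected amount and K the lipid/silicone partition coefficient. We will use congener-specific values where possible and 23 otherwise. The lipid-based concentration will be K × C.
6. Equilibrium will be accepted when both thicknesses give matching corrected values. Otherwise, exposure will be extended.
7. Procedural blanks and replicates will establish weighing noise, particularly for brain, where scatter may rival the gain itself.
8. Organs will be compared within each hen, with and without correction.

Because weight gain is only a proxy for lipid, small contrasts that depend on the correction will be reported cautiously.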